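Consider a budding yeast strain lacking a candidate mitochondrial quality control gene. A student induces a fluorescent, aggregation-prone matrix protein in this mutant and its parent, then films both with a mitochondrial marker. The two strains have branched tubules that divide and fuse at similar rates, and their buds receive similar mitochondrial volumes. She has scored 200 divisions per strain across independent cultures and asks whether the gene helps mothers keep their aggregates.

Compare the strains directly. For each culture, divide the number of buds receiving any aggregate by the number scored, and report the difference between strains with a confidence interval.

Such a comparison misleads when a deletion reshapes the organelle. Removing the fission gene DNM1, for example, produces nets that concentrate aggregates and can conceal poor retention, so fission is tested in tubular dnm1Δ fzo1Δ cells. This student's mutant already has normal tubules, so it needs no second deletion to restore its shape. Higher inheritance would indicate that the gene contributes to retention.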